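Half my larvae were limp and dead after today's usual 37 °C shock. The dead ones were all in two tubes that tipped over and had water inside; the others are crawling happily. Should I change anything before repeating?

They almost certainly drowned, or suffocated in the warm water, so keep the temperature and duration as they are and just secure the tubes.

1. Stand them in a weighted rack or clamp them so they cannot float or tip.
2. Keep the bath level above the larvae but well below the rims, and keep the plugs dry. Pushing the plugs down inside the tubes to about the waterline stops larvae from crawling out of the heat.
3. Test the setup with spare tubes for a few minutes, with the circulator running.

The larvae from the upright tubes are fine to use. Discard the two flooded tubes, including any survivors, since they had a different treatment, and replace those genotypes if you need them.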